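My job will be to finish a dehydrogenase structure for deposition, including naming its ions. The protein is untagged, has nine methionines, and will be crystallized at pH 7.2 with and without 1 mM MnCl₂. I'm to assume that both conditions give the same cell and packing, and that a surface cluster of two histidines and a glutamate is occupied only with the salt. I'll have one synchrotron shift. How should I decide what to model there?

The obvious worry is that different lattice contacts create the site, but the matching packing disposes of that.

That leaves the step from "needs this ingredient" to "consists of this ingredient". I know what goes into the drop on purpose, but a site selects by affinity as well as abundance. A feeble binder at high concentration may end up sharing with something that isn't in the recipe at all.

Manganese is my feeble binder, and zinc could arrive with the buffer, the tubes or the protein. Its stronger grip on these side chains probably explains why it can dominate such a site, though I don't know how often it does. If I looked just for manganese, I'd find some and deposit a pure manganese site, and neither geometry nor refinement need object. Could a zinc-only drop settle it? No, dilute zinc alone can leave a site empty and yet occupy it when MnCl₂ is present.

So I need to measure the site itself at zinc's edge as well as manganese's. I'll begin with 12 keV emission spectra of both kinds of crystal, to list the metals without yet locating them. After scanning the edges, I'll collect from one crystal at low dose at 6.50, 6.60, 9.60 and 9.70 keV, and bracket any other metal that fluoresces. I'll keep phases and resolution the same for all maps and use the ordered methionine sulfurs as my scale. If both edges give jumps, I'll model a mixture with approximate occupancies. If the zinc data are too poor to tell, I'll mark the assignment provisional.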